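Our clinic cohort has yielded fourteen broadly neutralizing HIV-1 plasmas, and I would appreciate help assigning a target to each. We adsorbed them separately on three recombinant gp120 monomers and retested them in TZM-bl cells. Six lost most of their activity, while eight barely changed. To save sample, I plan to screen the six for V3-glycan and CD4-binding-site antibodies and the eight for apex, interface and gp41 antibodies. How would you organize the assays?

Put all fourteen through the V3-glycan screen. Splitting them as proposed could miss around half of your N332 supersite responses and inflate the other categories. Why some resist adsorption is unsettled, although trimer preference or different glycans on recombinant gp120 could explain it.

For every plasma, choose four or more sensitive viruses from a mix of subtypes. Compare each wild type with versions lacking one supersite glycan and versions lacking two, as a single deletion may be tolerated. Express the effect as wild-type ID50 divided by mutant ID50. Repeated losses across at least four backgrounds should override poor depletion.

Screen both groups at apex residues 160, 166, 169 and 171 too, because successful depletion does not exclude the apex. Follow unexplained activity with interface mutants. Confirm membrane-proximal gp41 or CD4-binding-site calls by competing HIV-1 neutralization with peptide or resurfaced core, respectively. Base each assignment on the median loss and the proportion of viruses affected, allowing mixed and undefined calls.

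Finally, tabulate N332 dependence against depletion. Published experience is uneven, and that table will show whether the mismatch occurs in your cohort.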